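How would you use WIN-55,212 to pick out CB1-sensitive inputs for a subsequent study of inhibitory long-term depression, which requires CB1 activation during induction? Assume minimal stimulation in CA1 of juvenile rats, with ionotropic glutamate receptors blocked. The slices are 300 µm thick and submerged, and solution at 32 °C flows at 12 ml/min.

Model answer. A lipophilic test drug targets a receptor that is needed again later. Such drugs can keep acting after lengthy exposure, probably because tissue retains them, although detecting sensitivity takes only a partial effect.

Prolonged WIN would depress the input beforehand, so plasticity could be occluded and wrongly judged weak. Reversal with an antagonist would block induction.

Use a pulse short enough to wash out, which this fast, warm perfusion permits. Following a 5-minute baseline, apply 1 µM WIN for 2 minutes, without seeking a plateau. Accept inputs whose averaged amplitude dips beyond baseline scatter, typically by about 40%. Rinse for roughly 5 minutes without antagonist, and induce plasticity only after stable recovery. Normal amplitude doesn't establish that the receptors are unaltered, so also run controls without WIN pretreatment, identifying those inputs by depolarization-induced suppression of inhibition.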